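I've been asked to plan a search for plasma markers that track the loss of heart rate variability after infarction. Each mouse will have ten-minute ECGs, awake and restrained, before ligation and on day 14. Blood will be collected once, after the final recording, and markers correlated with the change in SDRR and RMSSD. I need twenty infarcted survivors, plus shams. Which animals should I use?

Bleeding could disturb the ECG, but it comes last, so I can forget that.

I'm correlating against the size of a decrease, though. Anything that starts almost at its minimum yields changes made mostly of noise. If I order C57BL/6 as usual, that may be what I get: their variability under restraint is tiny, probably because sympathetic tone dominates, and infarction can barely dent it. I might discard good markers for failing to track a loss I couldn't measure.

So I'll choose by baseline in our restrainers. C57BL/6 × 129 F1 hybrids can start three to four times higher and shed 60–80% after infarction. Other labs' results are mixed, so I want to see the gap myself. I'll acclimatise a few of each background, record for ten minutes, and commit to hybrids only if they're severalfold higher. I'll also check that twenty would suffice with a smaller fall. About half may die after infarction, so ten survivors of each sex means ordering 25 males and 20 females for ligation.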